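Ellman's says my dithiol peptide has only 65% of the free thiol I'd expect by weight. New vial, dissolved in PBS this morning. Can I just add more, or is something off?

You can probably add more, but first check that the missing thiol isn't oxidized. Lyophilized peptide is often only 70 to 80% peptide by weight, with the rest being counterions and water, so 65% is only a little low. Extra powder corrects for salt and water, but won't remove disulfides, which can change your network.

These are the causes I'd consider, likeliest first.

1. The weight overstates the peptide. Look for net peptide content on the certificate, which is different from HPLC purity. At 75% content and 95% purity, you'd expect only 71%. If the peptide contains tryptophan or tyrosine, absorbance at 280 nm gives you its concentration, and finding close to two thiols per peptide means it's fine.
2. Some has oxidized since this morning. Thiols form disulfides over hours at neutral pH, particularly with trace metals present. Dissolve a little fresh powder in degassed water and assay it immediately beside the PBS stock. If the fresh one reads clearly higher, replace the stock.
3. The assay is reading low. Use fresh DTNB in pH 8 phosphate with 1 mM EDTA, read at 412 nm after 15 minutes, and include a freshly made cysteine standard. If you used the extinction coefficient of 14,150 per molar per cm on a plate reader, correct for path length.

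If low content explains it, dose by measured thiol, which means about 1.54 times the nominal amount, and check one cell-free gel against your usual stiffness. Check the pH too, since residual TFA in a concentrated stock can overwhelm PBS.

If even fresh solution has well under two thiols per peptide, ask the supplier for a replacement. Immobilized TCEP can rescue it in a pinch, but reassay afterward.

For the rest of the vial, let it reach room temperature before opening, and store single-use aliquots in mildly acidic water at −80 °C, neutralizing just before use.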